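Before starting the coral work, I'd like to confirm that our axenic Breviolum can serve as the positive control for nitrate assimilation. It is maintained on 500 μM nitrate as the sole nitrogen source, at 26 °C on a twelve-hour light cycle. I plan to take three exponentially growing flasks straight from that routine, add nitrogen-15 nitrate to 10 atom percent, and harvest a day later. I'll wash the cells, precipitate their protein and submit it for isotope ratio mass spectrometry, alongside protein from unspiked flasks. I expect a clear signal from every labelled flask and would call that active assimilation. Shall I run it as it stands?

The main way a nitrate control could fail is if the cells weren't using nitrate when the label arrived, because ammonium was suppressing uptake or growth had stalled. Yours are growing exponentially with nitrate as their only nitrogen source, so the pathway must already be running. Assimilation varies between light and dark, but a full day covers both.

Next I wonder whether the spike makes the labelled flasks physiologically different from the unspiked ones. Reaching 10 atom percent with highly enriched stock adds only about a tenth more nitrate to an already replete medium, which should change very little. The unspiked protein should sit near the natural 0.37 atom percent. If even a tenth of the harvested protein is made from the labelled pool, you would see roughly 1.3 atom percent, far beyond instrument noise or natural fractionation. Stored nitrogen could dilute that somewhat, but hardly enough to hide it.

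Could the signal appear without algal assimilation? Bacteria would be the usual alternative, and the culture is axenic. Nitrate stuck to cells or held inside them could inflate a whole cell measurement, but washing and then precipitating protein should leave that soluble material behind. Any trace carried over would be tiny beside the protein nitrogen.

I am confident you should see clear enrichment in all three flasks, and active assimilation is the right reading of it. Run it as it stands.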